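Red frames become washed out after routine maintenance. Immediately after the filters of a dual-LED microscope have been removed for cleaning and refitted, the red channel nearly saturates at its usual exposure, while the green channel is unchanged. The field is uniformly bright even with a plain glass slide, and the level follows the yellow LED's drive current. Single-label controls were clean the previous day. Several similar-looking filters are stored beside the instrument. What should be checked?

Check the yellow LED's excitation filter first, because it has most likely been swapped for a similar-looking one or left out. A bright field on plain glass that follows the drive current means excitation light is reaching the camera. Yellow LEDs are often broad enough to emit inside the red detection band, so the wrong exciter can flood that channel while leaving green untouched.

Read the markings on the filter's rim and compare them with the microscope's records or the filter set's specification. Do the same for the red emission filter, the next suspect, especially if the channels have separate emitters. The passbands must not overlap: a 560/40 exciter suits a 630/60 emitter, for example, whereas an exciter extending past 600 nm does not. Check too that the exciter and emitter have not traded places. Color by eye is an unreliable guide.

If the parts are correct, look at the seating. A tilted filter, missing spacer or loose retaining ring can let light around the edge. Then confirm that the dichroic is the right one, fully seated, with its reflecting surface toward the light source. Follow the manufacturer's convention for orientation arrows, although a reversed bandpass filter alone rarely causes a leak this large.

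If the markings are missing, substitute known good filters one at a time while imaging the blank slide at fixed current and a nonsaturating exposure. The swap that collapses the background identifies the fault. A spectrophotometer scan will identify unmarked filters and can reveal a coating damaged by cleaning, which needs replacement.

Avoid compensating with shorter exposures or background subtraction, since neither restores the lost contrast. Once the blank is back to its previous level, rerun the single-label controls, because a nearly correct filter can give a dark background yet add crosstalk. Label each holder, store the spares separately, and remove only one filter at a time at the next cleaning.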